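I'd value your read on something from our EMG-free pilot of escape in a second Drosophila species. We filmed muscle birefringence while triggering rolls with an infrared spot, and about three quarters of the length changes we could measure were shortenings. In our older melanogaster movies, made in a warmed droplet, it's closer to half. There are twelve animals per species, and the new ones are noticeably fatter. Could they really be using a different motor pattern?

They could, but my bet is measurement bias. Muscles return to roughly their starting length over a full roll, so excess shortening suggests you're seeing only part of the cycle. I'd check these in order:

1. Melanogaster larvae roll toward a noxious stimulus, so a spot from the camera side may mostly show muscles shortening into the bend, while a droplet favors neither side. This is unconfirmed for infrared or your species, so heat the opposite side and see whether the ratio reverses. Bending and traction may also differ, so film both species in one rig with one trigger.
2. Fatter bodies may hide the lengthening phase, especially as birefringence varies with thickness and fiber angle. Rescore the same identified muscles over complete rolls in both species, noting dropouts. Circular polarizers reduce the angle problem.
3. Size or stage may alter the mechanics, so match these where possible.

Compare contraction order and timing in views of the same phase, treating each animal as one replicate. If a difference survives, confirm it with muscle GCaMP or electrical recordings, since shortening can be passive.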